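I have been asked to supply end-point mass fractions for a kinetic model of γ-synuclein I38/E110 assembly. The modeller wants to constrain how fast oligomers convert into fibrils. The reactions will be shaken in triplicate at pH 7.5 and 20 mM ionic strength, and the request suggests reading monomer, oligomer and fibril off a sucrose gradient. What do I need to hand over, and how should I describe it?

The conversion rate depends on how much oligomer remains, and a direct gradient would book that oligomer as fibril. Roughly a third of this protein resists pelleting, and its oligomers still run in the 50% layer.

I will save an unspun aliquot, spin the rest in buffer for 30 minutes at 100,000g, and measure the supernatant's share, s. That supernatant goes straight onto 10–50% sucrose for 4 hours at 113,000g, beside monomer and fibril standards. After checking recovery, I will take m as the monomer zone's share. Reasonable model inputs are then s × m for monomer, s × (1 − m) for oligomer, and 1 − s for pelletable aggregate.

My report can safely say, "Non-pelleting material contains oligomers and co-migrates with fibrils." Writing "the oligomers are unusually dense" would overreach, as size and shape might account for their position. "The supernatant is fibril-free" would also claim too much while short fragments remain possible.

I will inspect the supernatant's bottom layer by negative-stain electron microscopy before releasing the three estimates.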